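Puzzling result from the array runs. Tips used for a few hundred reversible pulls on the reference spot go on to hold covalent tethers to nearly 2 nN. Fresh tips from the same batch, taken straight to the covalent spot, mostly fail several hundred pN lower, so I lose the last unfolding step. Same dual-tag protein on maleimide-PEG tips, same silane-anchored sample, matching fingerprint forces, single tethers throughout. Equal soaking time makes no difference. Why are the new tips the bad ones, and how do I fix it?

Most likely, the reference pulls are strengthening your maleimide-thiol linkage. Stretching promotes hydrolysis of the succinimide ring, and the opened adduct resists higher forces. A reversible handle lets the tip's anchors survive repeated loading, whereas a covalent tether is taken to failure on its first pull. Fresh tips therefore reach high load with the ring still closed, and neutral soaking opens it too slowly to help.

1. After coupling the protein, try opening the ring chemically in pH 8.5 to 9 borate for several hours to overnight at room temperature. Doing this earlier destroys the maleimide's reactivity.
2. Compare treated tips with pH 7 controls at matched loading rates. Higher median rupture forces with an unchanged fingerprint would support this explanation.
3. If the protein dislikes base, or treatment fails, make a few hundred reference pulls your standard conditioning step. This also helps if pulling is simply removing weakly anchored molecules.

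For future batches, consider a self-hydrolysing maleimide linker.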